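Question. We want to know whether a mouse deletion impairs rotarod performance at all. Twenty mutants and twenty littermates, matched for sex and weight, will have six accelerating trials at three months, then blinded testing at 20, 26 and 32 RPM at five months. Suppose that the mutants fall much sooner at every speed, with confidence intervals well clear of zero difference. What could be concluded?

Model answer. Heavier mice tend to fall sooner, but these groups are matched for weight.

More interesting is that the animals face the apparatus twice. A challenge often loses force on repetition, probably through adaptation. On the rotarod, impaired mice may learn enough from a few sessions, even on another protocol, to draw level with controls. Equal latencies would therefore have been ambiguous without naive mice or an unfamiliar task.

To mislead us about whether a deficit exists, however, catching up must erase the difference, and here a large one remains. Practice may well have narrowed the gap, but we weren't asked for its original size, or whether it reflects coordination or learning.

The ordinary reading stands, and no further cohort is needed. Report the latencies and schedule, and conclude that the deletion impairs rotarod performance.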